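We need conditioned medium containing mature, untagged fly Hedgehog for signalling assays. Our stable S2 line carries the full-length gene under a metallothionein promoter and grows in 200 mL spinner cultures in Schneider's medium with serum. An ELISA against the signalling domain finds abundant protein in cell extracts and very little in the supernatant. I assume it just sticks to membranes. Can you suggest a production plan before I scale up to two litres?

Test cholesterol supplementation before increasing the volume. Hedgehog matures through a self-cleavage reaction that uses cholesterol, and S2 cells depend entirely on their medium for sterols. Heavy expression can exceed what serum provides. Your ELISA may be counting precursor held in the endoplasmic reticulum, and a larger vessel would reproduce that shortage.

1. Split the line into small spinners with 0, 0.5×, 1× and 2× water-dispersible cholesterol in complete medium. For a 250× concentrate, 1× is 0.8 mL per 200 mL. If possible, include carrier alone, which could itself alter release, and an HhN line given the same doses.

2. Grow for five days, maintaining each dose whenever you feed or dilute the cells.

3. Transfer to fresh medium with the same cholesterol dose and 100 µM copper sulfate. Harvest after 36 hours and check viability.

4. Run extracts on a blot probed for the signalling domain. This separates mature Hedgehog, near 20 kDa, from precursor, near 45 kDa. Work out f = mature/(mature + precursor).

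5. Measure total Hedgehog in supernatant and extract, and take their ratio, R. Relief of a shortage should raise both f and R without increasing HhN release. R/f estimates release relative to mature cellular protein only if the ELISA detects both forms equally and precursor stays inside.

6. Scale up at the lowest dose that brings f to its plateau while preserving viability. Supplement during both expansion and induction, and record dose, f and R for each batch.

The evidence for supplementation comes from luciferase fusions. Untagged protein uses the same chemistry, so a gain is plausible, but let your pilot establish it for your serum and expression level. Expect little benefit if cleavage is already complete. Cleavage also does not demonstrate palmitoylation, so check the harvest's signalling activity.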